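# Similar calcium density profiles on POPC hide large differences in binding

When comparing force fields for ion binding to membranes, it is natural to overlay density profiles and read similar curves as similar binding. For phosphatidylcholine (POPC) bilayers in CaCl₂, this fails. CHARMM36-NBFIX and the charge-scaled prosECCo75 give only slightly different Ca²⁺ profiles, yet NBFIX binds far fewer ions. prosECCo75 falls slightly below the experimental binding isotherm, and NBFIX falls further below.

NBFIX's pair-specific terms suppress direct contact with POPC, and its longest contacts are roughly ten times shorter than with prosECCo75. Why the profiles show so little of this isn't established. NBFIX depletes interfacial calcium, especially at higher concentrations, and a small depletion may account for a large drop in contacts. Don't assume that the displaced ions remain hydrated at the same depth.

1. Count direct contacts as your main measurement. A Ca²⁺ ion is bound when it lies within 0.325 nm, the first minimum of the radial distribution function, of any phosphate or carbonyl oxygen.
2. With phosphatidylserine (PS), add carboxylate oxygens or select all lipid oxygens. Calcium contacts the serine headgroup in both kinds of model and can prefer its carboxylate with NBFIX.
3. Confirm that ions repeatedly bind and unbind before trusting a steady count. Both models show exchange on POPC, whereas uncorrected CHARMM36 holds calcium for microseconds.
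4. Plot bound ions per lipid against bulk concentration, measured far from the membrane.
5. On POPC, cross-check the change in the headgroup α C–H order parameter from a salt-free run against NMR at matching bulk concentration. This separates the models where profiles barely do: NBFIX responds too weakly, and prosECCo75 comes closer to experiment.

Weaker, shorter binding with NBFIX is a phosphatidylcholine result, so do not assume it when PS is present. Affinities are similar in 5:1 POPC:POPS, where NBFIX exaggerates the PS order parameter response. On curved pure POPS, NBFIX binds calcium more strongly than prosECCo75, with no detectable difference in residence times.

For Na⁺ on POPC, both profiles and order parameter responses differ little between models. Whether profiles hide binding differences for other multivalent ions or outside the CHARMM family isn't established, so start with contact counts there too.

Profiles or a surface excess remain the right tools for total accumulation and the diffuse layer. To see what your own profiles hide, split each into contact and non-contact ions at matching bulk concentration. Decide which model binds more calcium from the contact counts, even when the profiles look alike.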